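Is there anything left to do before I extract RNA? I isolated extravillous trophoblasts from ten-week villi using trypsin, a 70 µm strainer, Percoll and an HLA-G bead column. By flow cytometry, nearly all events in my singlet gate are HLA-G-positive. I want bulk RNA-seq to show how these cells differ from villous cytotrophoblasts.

Trusting flow purity is standard, but your gate may hide syncytiotrophoblast fragments or score them as positive. These multinucleated lumps are HLA-G-dim, can come through your entire workflow, and would make your cells look misleadingly rich in hormone transcripts.

Put some eluate under a microscope with Hoechst. Look for bodies around 25–80 µm containing several nuclei. Pipette those out of the thinly spread suspension, leaving the smaller mononucleated cells, and look again before extracting. There is little published guidance on how many to expect, so count your own.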